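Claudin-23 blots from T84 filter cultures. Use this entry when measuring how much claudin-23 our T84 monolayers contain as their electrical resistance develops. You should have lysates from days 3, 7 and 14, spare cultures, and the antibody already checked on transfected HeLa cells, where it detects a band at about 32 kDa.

1. Anticipate a band near 130 kDa. Native claudin-23 probably forms an SDS-stable oligomer, so the HeLa lane marks only the monomer.
2. Resolve, transfer and image 15 to 250 kDa without cutting, because a strip around 32 kDa could miss the protein entirely.
3. Include two independent T84 knockdowns and an equally differentiated non-silencing control. The evidence for 130 kDa is narrow, so confirm it under our conditions.
4. Quantify the bands that both knockdowns reduce, at any height, because loss on depletion is what identifies the protein.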